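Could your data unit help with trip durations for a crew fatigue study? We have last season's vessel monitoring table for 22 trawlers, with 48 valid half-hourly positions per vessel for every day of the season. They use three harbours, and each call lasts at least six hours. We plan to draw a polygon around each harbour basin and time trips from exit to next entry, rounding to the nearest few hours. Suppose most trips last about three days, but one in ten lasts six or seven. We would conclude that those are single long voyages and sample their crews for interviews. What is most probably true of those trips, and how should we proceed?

A trip lasting twice the usual time raises the possibility that two ordinary trips have been joined by a missed harbour call. The question is whether a call could disappear anywhere between the vessel and the final table.

It could vanish at recording if transponders were switched off alongside, but 48 valid positions on every day leave no such gaps. It could fall between reports, but a stay of at least six hours supplies about twelve consecutive positions. It could occur at an unmapped port, but the fleet uses three harbours and all three will have polygons. With each basin enclosed, occasional position error would not plausibly move all twelve fixes outside it.

At the timing stage, a stray fix near a boundary would tend to split a trip or create a very short one, rather than manufacture a week at sea. Half-hourly sampling leaves at most about an hour of uncertainty in each duration, and rounding to a few hours cannot turn three days into six. Trips cut off by the season's start or end would lack an exit or entry and so would not be timed.

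Finally, selecting these trips for interviews favours the crews who stay out longest. That suits the aim of learning about long voyages, with the accounts understood as describing that group.

The six and seven day trips are very probably real single voyages, in the sense of continuous periods away from harbour. Go ahead with the polygons, calculate the durations and sample those crews as planned.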